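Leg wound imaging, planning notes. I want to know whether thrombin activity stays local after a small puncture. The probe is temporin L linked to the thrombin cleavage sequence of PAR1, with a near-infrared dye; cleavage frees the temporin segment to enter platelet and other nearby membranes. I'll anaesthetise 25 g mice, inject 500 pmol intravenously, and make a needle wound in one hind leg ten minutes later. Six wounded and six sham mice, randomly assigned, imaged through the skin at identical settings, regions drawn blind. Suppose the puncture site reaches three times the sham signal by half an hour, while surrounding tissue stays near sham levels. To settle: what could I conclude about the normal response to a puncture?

Let's start with what the mouse receives. We put 500 pmol into roughly 2 mL of blood, giving about 250 nM before clearance. Temporin L disrupts membranes, so could our reporter activate or damage the platelets it labels? That generally takes micromolar free peptide, and ours circulates masked. Cleavage concentrates it locally, but even a whole microlitre of blood supplies only about a quarter of a picomole, shared among roughly a million platelets and several million red cells. Continued delivery would have to build up a much heavier membrane load, so appreciable damage is unlikely.

The PAR1 segment could also compete for thrombin or act as an agonist. However, fibrinogen alone is present at several micromolar, and a cleaved substrate releases the enzyme again. Soluble PAR1 agonist peptides generally need micromolar concentrations, and mouse platelets respond to thrombin through PAR3 and PAR4. We therefore have little reason to expect altered clotting.

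Then we have the dye and the needle. Intact probe can escape with blood and still fluoresce, and shams have no such leak. A small puncture seals within minutes, and uncleaved probe can drain away while cleaved probe stays in membranes, which favours retention where thrombin acts. Still, a visible bruise could contribute substantially, so we would want a non-cleavable probe or thrombin inhibition before assigning the whole increase to cleavage.

We can reasonably treat this as a normal puncture response, and the likeliest reading is that detectable thrombin activity stays concentrated at the wound over the first half hour. We would report threefold local probe accumulation with no detectable spread, at the millimetre-scale resolution of imaging through skin. That signal accumulates over time, so it does not mean three times as much thrombin or show that the enzyme is still active at thirty minutes.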